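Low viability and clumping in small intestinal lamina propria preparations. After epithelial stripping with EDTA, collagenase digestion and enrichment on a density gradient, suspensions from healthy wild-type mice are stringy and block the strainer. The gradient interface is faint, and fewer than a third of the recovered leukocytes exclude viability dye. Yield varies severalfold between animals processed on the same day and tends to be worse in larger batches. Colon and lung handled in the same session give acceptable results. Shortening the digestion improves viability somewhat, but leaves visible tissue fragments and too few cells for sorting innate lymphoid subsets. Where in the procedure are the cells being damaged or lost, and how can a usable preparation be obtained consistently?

Most likely, the tissue starts deteriorating while it waits, then dies during digestion. Released DNA and residual mucus trap the survivors, which are lost on the strainer and gradient.

1. Delay best explains the batch effect. Process two to four mice at a time, immediately opening and washing each intestine in cold HBSS with 5% FCS. Remove fat and Peyer's patches.

2. Incomplete stripping carries over mucus and dying epithelium. Use two 15 to 20 minute rounds at 37°C in calcium- and magnesium-free HBSS with serum and 5 mM EDTA, including 1 mM DTT in the first. Shake and rinse until clear.

3. EDTA carryover inhibits collagenase and DNase. Wash twice in EDTA-free medium, mince finely, and digest at 37°C in RPMI with 5% FCS, 1 mg/mL collagenase D and 0.1 mg/mL DNase I. Collect released cells into cold medium every 15 minutes, giving fragments fresh enzyme for up to three rounds.

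4. The gradient adds losses. Run 40/80% Percoll at room temperature without braking, or simply pellet through 40%.

To locate the damage, process one intestine immediately and hold another for your usual delay, counting live CD45+ cells before and after the gradient. If even fresh tissue digests badly, titrate another collagenase lot. Aim for over 70% viability, and substitute CD45 beads if gradient losses persist.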